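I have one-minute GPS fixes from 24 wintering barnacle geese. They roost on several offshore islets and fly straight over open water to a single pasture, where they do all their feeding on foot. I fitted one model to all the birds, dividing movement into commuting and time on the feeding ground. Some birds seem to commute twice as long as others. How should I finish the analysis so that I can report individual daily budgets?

Your two-state model suits this job. Such budgets become misleading when animals search both tightly and loosely, and the looser movement is fast and straight enough to be counted as transit. Animals that search widely then appear to travel more, and a second search state needs testing.

Your geese, however, feed only on foot and commute by air. Even a bird wandering across the whole pasture moves far more slowly than one in flight, so its searching will not be absorbed into commuting. You can proceed in the ordinary way.

1. Mark fixes on the islets as roosting, and set aside intervals with missing or unreliable positions. Otherwise, sleeping birds will inflate your slow state.

2. Fit the pooled two-state hidden Markov model to the remainder, with gamma step lengths and wrapped Cauchy turning angles centred on zero. Run about 25 plausible sets of random starting values and retain the fit with the highest likelihood.

3. Label the long, directed steps as commuting and the short steps as pasture time. Decode the tracks and map them, confirming that the switches fall at take-off and landing.

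4. Add up the minutes in each state for every bird and day. Report unclassified time as well, so that poor coverage is not read as a short commute.

5. Give each bird's mean with an uncertainty interval, using days as the replicates because successive fixes are strongly correlated. Compare commuting time with roost distance and the number of crossings.

There is no need to add a state merely because BIC would prefer it. Dividing slow walking from brisk walking would leave these totals essentially unchanged. You can read the differences as differences in commuting, though pasture time also includes vigilance and preening. Measuring actual grazing would require observations or accelerometers.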